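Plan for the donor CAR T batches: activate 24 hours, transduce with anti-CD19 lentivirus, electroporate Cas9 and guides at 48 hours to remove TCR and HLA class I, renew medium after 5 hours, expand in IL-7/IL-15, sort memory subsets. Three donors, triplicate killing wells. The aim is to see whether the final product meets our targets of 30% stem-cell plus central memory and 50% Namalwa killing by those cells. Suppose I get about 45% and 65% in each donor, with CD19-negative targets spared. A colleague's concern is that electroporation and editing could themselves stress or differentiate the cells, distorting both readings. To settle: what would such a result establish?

Let's start with what each step does besides its job. Activation and lentiviral transduction can push differentiation, the pulse injures membranes, and Cas9 breaks trigger a damage response. The medium change removes debris and leftover reagent, while IL-7 and IL-15 favour memory-like cells. So our colleague's mechanism is real, and the edited cells may well differ from unedited ones.

Now let's ask how large that effect must be to spoil our answer. We are asking whether the final product meets two targets, and electroporation and editing are part of making that product. Whatever memory or killing capacity they cost is already included in the 45% and 65%. Even a large effect would leave those figures valid. It would matter if we claimed that editing was harmless, which would need unedited and mock-electroporated comparisons.

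Could something else be supplying the killing? Donor T cells can recognise Namalwa as foreign, residual NK cells can kill tumour lines, and cytokine exposure can raise nonspecific activity. But TCR removal largely closes the first route, sorting memory T cells limits the second, and spared CD19-negative targets argue against general toxicity from the cells, medium or sorting buffer. Background would need to supply more than 15 percentage points to pull CAR-dependent killing below target, and we see no sign of that. As for the sort, its antibodies and shear forces are unlikely to create CD19-selective killing. We simply take the memory percentage from the product before enrichment.

We would therefore have established that all three donor batches meet both targets, with about 45% stem-cell plus central memory against the required 30%, and about 65% Namalwa killing by those cells against the required 50%. The killing is consistent with CD19-directed activity at the effector ratio and duration tested. We can record a pass without an additional editing control.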